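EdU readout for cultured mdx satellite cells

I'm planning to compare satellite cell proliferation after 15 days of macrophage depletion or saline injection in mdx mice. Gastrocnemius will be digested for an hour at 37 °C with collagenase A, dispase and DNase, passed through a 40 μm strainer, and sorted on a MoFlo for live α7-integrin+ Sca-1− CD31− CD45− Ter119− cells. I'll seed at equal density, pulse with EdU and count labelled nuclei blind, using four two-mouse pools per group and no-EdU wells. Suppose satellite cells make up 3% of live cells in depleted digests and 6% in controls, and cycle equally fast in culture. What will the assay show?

The twofold difference in starting frequency stands out, because a rarer target population is sorted against more unwanted cells. If those slip through the gates at a constant rate, the depleted sample will carry about twice the proportion of contaminants.

What matters is the size of the proportion being doubled. Populations at 3% and 6% are both comfortably within routine sorting, and this panel combines a positive marker with exclusion of fibro-adipogenic, endothelial, immune and erythroid cells. As a rough illustration, 98% purity in controls would become about 96% after depletion. If 40% of satellite cells took up EdU and the contaminants took up none, you would measure 39.2% and 38.4%. Even if every contaminant labelled, the values would be 41.2% and 42.4%. A gap of about one percentage point is smaller than the usual variation between pools. A convincing false difference would need a poor sort or prolonged culture with contaminant overgrowth, and nothing in your plan suggests either.

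The assay should therefore show essentially the same percentage of EdU-positive nuclei in both groups, with negligible signal in the no-EdU wells. Depleted muscle will yield about half as many satellite cells per live cell sorted, but seeding at equal density removes that difference from the readout. Across your four pools per group, expect overlapping values, indicating that the recovered cells proliferate equally well in culture despite being scarcer in the digest.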